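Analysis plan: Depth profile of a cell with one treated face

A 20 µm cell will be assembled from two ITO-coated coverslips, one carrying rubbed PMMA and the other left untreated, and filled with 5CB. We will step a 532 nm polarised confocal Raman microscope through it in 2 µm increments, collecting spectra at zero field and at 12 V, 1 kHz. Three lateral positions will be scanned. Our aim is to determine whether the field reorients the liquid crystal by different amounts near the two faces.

The essential step is to normalise every spectrum before comparing depths. The field changes the refractive index of 5CB, so the position and shape of the focus change too. The effect on signal varies with depth and survives in a simple off/on ratio, where it can pass for a difference between the surface treatments.

1. Validate the bands. Rotate the laser polarisation on a separate, uniformly aligned cell without twist. The 1605 cm⁻¹ intensity, S, should oscillate while the 625 cm⁻¹ intensity, N, stays constant. If N varies and no replacement is found, report that different reorientation cannot be established.

2. Preserve depth resolution. Use a small pinhole, such as 25 µm, and focus through the coverslip, since thick glass can blur the entire cell together.

3. Locate the treated face. Include roughly 1 mM of the BArF salt of tris(bipyridine)iron(II) in a 0.5 µm PMMA layer. Its 1486 cm⁻¹ band peaks at the interface, and an intensity change on switching reveals a change of focus. Do not normalise to this marker, because it does not share the liquid crystal's sampled volume.

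4. Collect S and N together at every depth in both states, with the polarisation parallel to the rubbing.

5. Compute R = (S_off/N_off)/(S_on/N_on). Report N_off/N_on as well, because the raw ratio is R multiplied by this optical factor, whose size cannot be borrowed from another cell.

6. Propagate the noise of all four intensities and compare R between the faces at each lateral position. Attribute a vanishing gap to optics, and accept only a surviving gap as evidence of different reorientation.

7. Use field-off S/N to assess initial order. Confirm alignment along the viewing axis by checking that driven spectra at 0° and 90° coincide.

Normalisation does not sharpen the focus, so equal R values will leave open the possibility of a thin anchored layer.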